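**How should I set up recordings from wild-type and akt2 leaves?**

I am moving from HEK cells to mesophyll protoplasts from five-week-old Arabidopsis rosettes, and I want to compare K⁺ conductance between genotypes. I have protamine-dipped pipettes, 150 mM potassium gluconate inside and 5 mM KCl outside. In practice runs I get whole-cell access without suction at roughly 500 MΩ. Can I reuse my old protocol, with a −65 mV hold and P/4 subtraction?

**Best answer:** Use a 0 mV holding command, and set it before touching the protoplast. The clue is that you get access before a gigaseal. Although −65 mV looks sensible given E_K, leaving these cells there often starts an inward current that builds until you lose them.

At zero, the current usually subsides to a steady level inside ten minutes. Then test input resistance and access with small pulses, because even leaky cells look good at that voltage. Go back to zero for 20–30 seconds after every sweep. One-second visits to −160 mV are tolerated.

The price is that roughly two-thirds to nine-tenths of the AKT2-like conductance can be on already. P/4 would subtract some of the very current you are comparing, so turn it off and step as far as +120 mV to shut the channels. Calculate your junction potential too, since zero on the dial may be about −23 mV.

This is one lab's working experience, with no known voltage threshold. Check drift and survival in practice cells before holding more negative.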